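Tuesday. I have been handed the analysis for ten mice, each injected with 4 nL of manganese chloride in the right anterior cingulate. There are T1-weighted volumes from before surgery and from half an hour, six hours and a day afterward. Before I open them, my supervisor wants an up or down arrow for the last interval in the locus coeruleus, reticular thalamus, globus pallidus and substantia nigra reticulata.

My first instinct is to give the locus coeruleus an up arrow because it lies farthest away. But 8 mm at around 5 mm/h is only 1.6 hours. By six hours the journey is long over, and by the next day the cortex should have little left to send. I need to ask who still has a supplier.

The locus coeruleus and reticular thalamus draw directly on that shrinking deposit, so both get down arrows. Sparse input does not make a target late. The pallidum and nigra lie beyond a heavily loaded striatum that may keep passing manganese along, so both get up arrows.

I will align, normalize and place 0.3 mm regions bilaterally, express mean intensity as 100 × (S(t)/S(30 min) − 1), and compare the delayed scans in a mixed model with mouse as a random effect. I must also verify source fading and look for ventricular spillover. My arrows concern intensity only and rest on slender evidence. Even if correct, they will establish neither peak times nor synapse counts.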